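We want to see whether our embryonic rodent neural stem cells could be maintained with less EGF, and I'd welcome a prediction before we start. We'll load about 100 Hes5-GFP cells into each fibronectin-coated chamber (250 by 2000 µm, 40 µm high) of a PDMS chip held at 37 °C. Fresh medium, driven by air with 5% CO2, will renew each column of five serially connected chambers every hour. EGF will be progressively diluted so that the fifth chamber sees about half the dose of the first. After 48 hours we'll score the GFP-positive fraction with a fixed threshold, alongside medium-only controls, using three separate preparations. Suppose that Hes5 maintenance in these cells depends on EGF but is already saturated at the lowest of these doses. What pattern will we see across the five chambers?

If the response is already saturated at the lowest dose, a twofold fall in EGF along the column gives the cells no reason to behave differently. A trend would need something else to vary with position, and with serial feeding the natural candidate is that upstream cells use nutrients before the medium reaches the last chamber.

Each chamber holds 20 nL, so a column contains 100 nL and starts with about 500 cells. Typical neural stem cell medium has around 20 mM glucose, or about 2,000 pmol per column. At a rough consumption of 0.1 to 0.3 pmol per cell per hour, the whole column uses 50 to 150 pmol between feeds, which is under a tenth of the supply. Even after two doublings, most of the glucose would remain at each renewal. Put another way, the starting ratio of cells to medium is like an ordinary culture of about 200,000 cells per mL given a complete change every day. The hourly exchange also replenishes amino acids and removes lactate, while oxygen passes readily through PDMS. The fifth chamber will therefore be adequately fed, and its position should not imitate a dose effect.

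With only about 100 founding cells per chamber, individual GFP-positive fractions will scatter by roughly five percentage points from sampling alone, and the three preparations may differ in their overall level. That scatter should have no consistent direction along the column. The medium-only controls should lose Hes5 expression, although lingering GFP may soften the contrast at 48 hours.

Expect an essentially flat pattern, with a similarly high Hes5-GFP-positive fraction in all five chambers, each above the controls without EGF. That would mean half the starting EGF dose maintains Hes5 as well as the full dose over 48 hours under this feeding schedule.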